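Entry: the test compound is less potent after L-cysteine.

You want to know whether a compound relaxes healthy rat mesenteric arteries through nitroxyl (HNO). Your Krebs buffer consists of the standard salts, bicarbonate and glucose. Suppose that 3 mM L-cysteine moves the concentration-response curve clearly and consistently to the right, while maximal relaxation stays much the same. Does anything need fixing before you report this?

A rightward shift arises when more compound is needed to produce the same relaxation, as expected if cysteine is removing some of the active species. The maximum need not fall as well, since either change counts as inhibition.

The buffer becomes a concern when cysteine appears to do nothing. In healthy rat mesenteric arteries, Krebs without a metal chelator lets relaxation to the known HNO donor Angeli's salt escape inhibition by cysteine. That is why EDTA is the default for new experiments, and why overlapping curves obtained without it need their own positive control.

Your recipe has no chelator, but your curves are clearly separated. The buffer problem is one of missed inhibition, so this result stands and needs no repeat with EDTA.

Fit the curves as usual and give the pEC50 and maximum for each condition. Stop short of claiming proof, because cysteine also inhibits relaxation to sulfide donors in these arteries. Report that cysteine reduced the compound's potency and that this supports a role for HNO.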